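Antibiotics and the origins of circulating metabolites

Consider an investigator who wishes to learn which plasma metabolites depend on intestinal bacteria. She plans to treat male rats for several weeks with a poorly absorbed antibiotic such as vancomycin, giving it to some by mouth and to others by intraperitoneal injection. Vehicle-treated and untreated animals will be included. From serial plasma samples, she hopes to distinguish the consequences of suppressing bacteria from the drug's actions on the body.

Data of this kind arise from a simple argument. A drug that barely passes from gut to blood is expected to stay out of the gut when injected, so the oral response minus the injected response should be microbial. Poor absorption, however, does not guarantee this separation. In male rats, four weeks of intraperitoneal vancomycin at 50 mg/kg/day lowers plasma secondary bile acids and hippuric acid, giving a partial likeness of oral treatment.

The cause is unsettled. If the drug acts on gut bacteria, subtraction understates their contribution. If it instead alters hepatic or renal handling, the injected arm may be a valid baseline.

Plasma offers only clues. A fall in hippuric acid does not establish gut exposure, and kidney injury markers should be examined before bacteria are credited with it. A rise in taurine-conjugated primary bile acids suggests exposure, but the lack of a rise does not show that the gut was spared.

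The decision therefore rests on feces. Sample the injected animals and their vehicle controls before treatment and at approximately day 7. Measure the antibiotic itself, preferably together with 16S sequencing or fecal bile acids. Sequencing is insufficient alone, as oral streptomycin can alter plasma markers while leaving 16S profiles nearly unchanged.

Next, express each plasma measurement as log10(value / median of untreated controls from the same study and day). Model treatment and day as fixed effects and animal as random, and contrast each drug arm with the vehicle for its route.

When feces reveal drug or bacterial change, try another route and subject it to the same examination. When they reveal neither, subtract the injected contrast from the oral contrast provisionally, examine feces again at the end, and pursue host explanations. When feces cannot be tested, report the two contrasts separately and make no subtraction.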